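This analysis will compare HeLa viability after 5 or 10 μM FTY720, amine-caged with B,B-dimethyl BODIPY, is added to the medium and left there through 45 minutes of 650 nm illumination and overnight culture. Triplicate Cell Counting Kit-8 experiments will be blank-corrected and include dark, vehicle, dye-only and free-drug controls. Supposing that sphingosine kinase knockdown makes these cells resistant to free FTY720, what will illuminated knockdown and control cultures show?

Your cells first meet a lipophilic conjugate whose amine is masked, so it should have little FTY720 activity. Could the cage keep it outside? That is unlikely, since BODIPY dyes and FTY720 both partition readily into membranes. It would also matter little, because you never wash the conjugate away. Any drug released in the medium has all night to enter, just as free FTY720 does.

During the 45 minutes of light, the cells might also encounter singlet oxygen from the dye, which would injure them regardless of sphingosine kinase. To erase the difference, that injury would have to kill most cells by itself. A non-halogenated BODIPY is usually a modest sensitizer, and boron methylation favours efficient release, so I would expect the drug effect to dominate. Your illuminated dye-only control will reveal any substantial contribution.

After release, the cells are dealing with ordinary FTY720, and the knockdown that protects against the free drug should protect here too. I expect illuminated control cultures to lose viability, more at 10 than at 5 μM, while illuminated knockdown cultures retain a clearly higher CCK-8 signal relative to their own vehicle wells. Dark cultures should stay near vehicle levels, and incomplete uncaging may make the killing somewhat weaker than with the same concentration of free drug.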